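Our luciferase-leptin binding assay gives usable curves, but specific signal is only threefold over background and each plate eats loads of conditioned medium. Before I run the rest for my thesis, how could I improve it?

I'd tackle background first, since it often comes from fusion protein sticking to plastic and cells. Compare empty wells, mock cells and receptor cells, each with and without at least 100-fold excess unlabeled leptin.

If empty wells are bright, block with 1% BSA, include it during binding, and transfer lysates to a fresh white plate for reading, leaving adsorbed probe behind. If mock cells are bright, use three or four quick, ice-cold washes and less probe. For competition curves, work at or below the KD, usually around a nanomolar or less, because background keeps rising after specific binding saturates.

If background is already low, increase surface receptor. A stable line helps, and the short leptin receptor isoform generally reaches the surface better than the long one, provided you only need binding. Poly-D-lysine reduces cell loss during washing.

To save medium, use 40 to 50 µL per well in 96-well plates, checking that less than 10% of the added counts bind. If you're using Renilla or firefly, NanoLuc is much brighter and may justify recloning. Your current orientation may be fine, but a bulky enzyme can mask a nearby binding region, so if you do reclone, try it at each end of leptin and compare specific binding on cells at matched molarity. If the fusion has an affinity tag, purifying it gives you a concentrated, cleaner stock.

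Spend one or two plates on this, then freeze a single pooled batch in aliquots for the whole thesis. If threefold persists with tight replicates and full competition, it's good enough to proceed.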